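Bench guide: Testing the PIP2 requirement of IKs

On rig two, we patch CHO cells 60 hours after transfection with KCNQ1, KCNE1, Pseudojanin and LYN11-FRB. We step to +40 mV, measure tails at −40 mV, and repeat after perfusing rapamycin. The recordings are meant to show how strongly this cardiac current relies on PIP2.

1. Transfect parallel cells with channel, anchor and phosphatase-dead Pseudojanin. The active enzyme can nearly abolish IKs before rapamycin, which within-cell ratios miss. Published experience is mixed, so check your cells.
2. Record 10–25 fluorescent cells per group, untreated, two minutes after break-in. Keep near-silent cells, because excluding them hides suppression.
3. Divide current by capacitance to allow for size, then calculate basal inhibition = 1 − (mean active density / mean dead density).
4. If densities match, compare rapamycin ratios with time-matched dead controls. Otherwise report the shortfall, because rapamycin tests only what remains.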